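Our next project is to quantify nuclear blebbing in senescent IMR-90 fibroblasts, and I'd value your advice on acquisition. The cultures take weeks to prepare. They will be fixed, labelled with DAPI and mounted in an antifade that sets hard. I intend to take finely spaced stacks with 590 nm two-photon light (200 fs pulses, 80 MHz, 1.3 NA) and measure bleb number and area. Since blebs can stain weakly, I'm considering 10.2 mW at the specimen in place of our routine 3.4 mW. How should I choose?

Leave the precious coverslips at 3.4 mW for now, and let a spare one decide.

Expect the higher setting to fade your DAPI about 3–9 times as quickly, and plan exposures around the ninefold end. In this kind of sample, across 2.5–10.5 mW, bleaching grows at most with the square of power. Assuming a cube would predict 27-fold and could leave you outlining faint blebs in needlessly dim images.

You will get more light at 10.2 mW, though with diminishing returns above roughly 7 mW. Whether a stack of equal quality ends up more bleached therefore has to be measured.

First, fix the gain so that the brightest chromatin won't clip at 10.2 mW. Next, select three never-scanned fields for each power and capture a short 3.4 mW baseline of them all. Image each at its allotted power until you can measure a loss. Finally, total each nucleus's background-subtracted counts frame by frame, divide by its baseline brightness, and plot the proportion of signal remaining against the result. This compares the powers photon for photon.

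Check the nuclear contours before and after, since laser damage could be mistaken for your phenotype. With unchanged contours and a high-power curve that is no lower, move to 10.2 mW. With anything worse, run the project at 3.4 mW.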